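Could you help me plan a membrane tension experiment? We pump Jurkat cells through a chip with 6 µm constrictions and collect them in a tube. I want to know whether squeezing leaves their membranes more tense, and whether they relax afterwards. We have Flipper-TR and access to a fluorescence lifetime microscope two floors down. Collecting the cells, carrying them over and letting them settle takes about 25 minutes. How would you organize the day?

I would stain the cells alive and fix them at the chip outlet. A tension response can fade within minutes, so after your 25-minute transfer, squeezed cells could look untouched. Although Flipper-TR responds reversibly, lifetime differences can survive paraformaldehyde, with stretched cells still reading higher. The interval between constriction and fixative is what matters most.

1. Before loading the chip, incubate the live cells with 1 µM probe for 40 minutes at 37 °C.
2. Put some stained cells in full-strength PBS and some in half-strength PBS, about 274 and 137 mOsm. Fix this pair while the latter are still swollen, preferably maintaining each buffer's strength.
3. Fix an unsqueezed aliquot, an aliquot straight from the outlet, and one allowed to recover for ten minutes. Collect in brief fractions so that early arrivals do not relax in the tube. Refine the recovery interval with a time course.
4. For every sample, use 4% paraformaldehyde for 15 minutes at room temperature, followed by two rinses.
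5. Settle the cells on poly-L-lysine-coated glass and image each equator, with a consistent wait after fixation.
6. Fit each membrane decay to I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2). Keep the lifetime carrying most photons, usually the longer one, and examine the maps for patches that averaging would hide.
7. Confirm that swollen cells read above isotonic cells and that recovered cells approach baseline. If the osmotic pair overlaps, a negative chip result tells you nothing, and you should fix sooner or arrange live imaging.

Report shifts relative to identically fixed controls as consistent with altered tension, since lipid composition also affects lifetime. Do not convert them to absolute tension with a live calibration. Support for this approach is limited to one cell line, and the fraction of signal retained is unknown, so try the osmotic pair on your Jurkats first.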